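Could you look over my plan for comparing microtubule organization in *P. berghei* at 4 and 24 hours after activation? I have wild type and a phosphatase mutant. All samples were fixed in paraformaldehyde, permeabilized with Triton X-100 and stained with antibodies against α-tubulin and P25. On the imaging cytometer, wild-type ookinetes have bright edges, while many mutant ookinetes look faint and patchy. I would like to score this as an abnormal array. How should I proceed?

Go ahead with ordinary immunofluorescence scoring. Faint ookinetes can mislead when unfixed cells are given Tubulin Tracker Deep Red, which seems unable to enter them at 24 hours. Experience with that problem varies between labs, so check it with and without lysophosphatidylcholine if you ever switch to unfixed staining. Your cells have already been fixed and opened with Triton, and they need no extra treatment.

1. Confirm that both lines had the same antibody concentrations and acquisition settings. Use single-stained controls for compensation and a control lacking tubulin antibody for background.
2. Select focused, single, P25-positive cells, then divide them by circularity and aspect ratio. Leave tubulin out of the gates so that faint cells are retained.
3. With genotype concealed, score peripheral staining as continuous, patchy or absent, comparing cells of matching age and shape.
4. Repeat with independent cultures and report the proportions from each.

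A reproducible excess of patchy cells supports your reading of an abnormal array. Electron microscopy can then show whether microtubules are missing or misplaced.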